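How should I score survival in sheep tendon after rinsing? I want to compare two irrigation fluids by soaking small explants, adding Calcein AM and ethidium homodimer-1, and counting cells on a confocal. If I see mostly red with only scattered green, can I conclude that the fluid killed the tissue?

Your percentage comes only from cells that take up dye. In bovine disc outer annulus, direct staining misses most living cells, so healthy tissue looks dead. Whether tendon does this is unsettled, so first stain fresh, unrinsed pieces with and without Collagenase P pretreatment (1 mg/mL, 1 hour, 37°C). Working stains should read high, and two low readings call for MTT/DAPI to separate damage from staining failure. Stain directly if both read high. Digest your explants if only pretreated pieces do and a digested killed control reads near zero.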